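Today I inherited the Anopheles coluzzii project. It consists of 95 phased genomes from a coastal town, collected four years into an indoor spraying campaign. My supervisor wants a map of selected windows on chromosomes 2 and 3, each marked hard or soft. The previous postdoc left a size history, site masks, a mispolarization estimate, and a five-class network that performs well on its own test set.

What was in that test set? If every sweep ran to fixation, it tells me nothing about alleles still climbing after four years. Such a network tends to file partial hard sweeps under linked and rarely under soft. Sliding the window won't rescue them, since the error happens even with the selected site in the middle.

So I need four more labels: partial hard, partial soft, and their two linked partners. I'll make roughly 2,000 replicates for each of the nine, using the inherited history, masks, and error rate. Partial sweeps will stop at uniform draws from 0.20 to 0.99. Direct targets belong in the middle of 11 subwindows, and linked examples get a random side position. I'll add iHS and SAFE summaries to the usual features, normalize across subwindows, and refit the convolutional network.

I expect most partial hard sweeps to become visible without much harm to the old labels. Others have had mixed outcomes, though, so I'll score both networks on unseen simulations of all nine classes before drawing the map.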